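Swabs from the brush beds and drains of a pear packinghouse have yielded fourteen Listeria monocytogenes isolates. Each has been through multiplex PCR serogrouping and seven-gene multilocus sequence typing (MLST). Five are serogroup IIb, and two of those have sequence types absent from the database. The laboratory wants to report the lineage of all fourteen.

Start with what produces each result. A IIb call arises when primers find ORF2819. Lineage, however, describes ancestry. Reading IIb as lineage I therefore requires that no other lineage present carries that gene. Some lineage III strains do, and lineage III can be common in packinghouses. IIb thus usually means lineage I, with exceptions of uncertain frequency that repeated PCR will faithfully reproduce.

Housekeeping genes accumulate substitutions as strains descend, so they supply the missing evidence. It follows that an established type keeps its known lineage, and a new type sharing six alleles with a member of an established clonal complex normally shares that complex's lineage.

A type differing from every known profile at two or more loci has no such relative, so its ancestry must be reconstructed. Concatenate its seven sequences, align them with references from all four lineages, and build a neighbor-joining tree. Assign the lineage it clearly clusters with, recording the PCR pattern separately. If support is weak or loci disagree, leave the lineage unconfirmed and sequence the genome.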